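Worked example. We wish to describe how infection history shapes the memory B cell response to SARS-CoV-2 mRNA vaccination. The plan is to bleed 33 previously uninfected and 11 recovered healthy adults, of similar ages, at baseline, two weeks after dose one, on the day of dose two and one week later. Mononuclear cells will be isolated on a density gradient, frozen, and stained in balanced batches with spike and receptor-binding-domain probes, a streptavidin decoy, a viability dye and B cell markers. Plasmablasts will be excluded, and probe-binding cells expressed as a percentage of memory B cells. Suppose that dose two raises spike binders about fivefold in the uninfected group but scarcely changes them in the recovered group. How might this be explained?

Let's start with where each group stands before dose two. Our uninfected volunteers have met spike once, and their germinal centres are still building a small memory pool. Our recovered volunteers already had memory cells at baseline, so their first injection was effectively a booster. We would expect their spike binders to have risen sharply by the two-week bleed, which we can check directly.

Before we trust that story, we should look at the denominator. We are reporting a percentage of all memory B cells, so could a change in that pool produce the pattern? To manufacture a fivefold rise, the pool would have to shrink by about 80% in a week while spike binders stayed constant. To hide a fivefold rise in the recovered group, it would have to grow about fivefold. Neither is plausible in healthy adults, where spike binders make up at most a few percent of a large, fairly stable population. Ages are similar, each person serves as their own comparison, and we have excluded the plasmablasts that do surge after vaccination.

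We might also ask whether one week is too early. Recall responses are quick, and the uninfected group shows a clear rise over that same interval. We could miss some later expansion or affinity maturation, but a large, prompt boost should be visible.

So the likeliest explanation is that infection has already done the priming. Uninfected people need dose one to prime and dose two to expand their memory cells, whereas recovered people get that expansion from dose one and are near a plateau when dose two arrives a few weeks later. Their high antibody levels probably contribute by clearing antigen and masking epitopes. We should therefore expect their flat response to sit at a high frequency, with the uninfected group catching up towards it.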